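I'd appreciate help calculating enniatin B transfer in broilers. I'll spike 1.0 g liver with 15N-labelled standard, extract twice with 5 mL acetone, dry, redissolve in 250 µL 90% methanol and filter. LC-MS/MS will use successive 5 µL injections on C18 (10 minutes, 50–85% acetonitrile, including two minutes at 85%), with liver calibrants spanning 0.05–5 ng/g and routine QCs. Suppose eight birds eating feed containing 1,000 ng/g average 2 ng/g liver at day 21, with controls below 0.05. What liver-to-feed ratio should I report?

Let's follow the enniatin B from the feed. Some passes through unabsorbed, some reaches other tissues, and much is metabolized and excreted. Our mass transition sees only the parent compound remaining in liver. Metabolites could matter greatly for total residues, but they don't bias a ratio defined for the parent.

Next we extract, dry, redissolve and filter. We could leave analyte in the pellet, in undissolved fat or on the filter, and liver lipids could suppress ionization. However, the labelled standard goes in first and, once mixed with the tissue, shares those losses. Acetone should release this lipophilic, noncovalently held compound well. At full recovery, we have 2 ng in 250 µL, or 40 pg per injection, and the tissue concentration sits comfortably within our liver calibration.

Could some linger in the injector or column and appear in the next run? At an illustrative 1% carryover, our top calibrant would add 0.05 ng/g. That matters near the lowest calibrant, but is only 2.5% of our result. Creating the whole signal would take about 40% carryover, which is implausible with controls below 0.05 ng/g. A blank after the top calibrant is enough to check it.

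So we divide 2 ng/g by 1,000 ng/g and report a liver-to-feed concentration ratio of 0.002, or 0.2%, for parent enniatin B at day 21, using wet liver weight and stating the feed basis. This compares concentrations and is not the fraction of the ingested dose retained.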